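A ratio misleads whenever its reference changes in a way the calculation doesn't allow for. Consider a mouse ear repeatedly exposed to ultraviolet B on one face. Deep pigment rises there but, for unknown reasons, falls on the shaded face. Dividing one by the other overstates the gain. The general lesson is to inspect numerator and denominator separately.

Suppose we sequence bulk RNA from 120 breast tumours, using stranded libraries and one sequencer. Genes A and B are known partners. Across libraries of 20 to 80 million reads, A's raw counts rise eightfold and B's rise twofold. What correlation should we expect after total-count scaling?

Again the reference doesn't move as assumed, so its movement enters the result. The match is one of arithmetic:

- The exposed face corresponds to each gene's count.
- The shaded face corresponds to library size.
- The exaggerated gain corresponds to a trend remaining after division.

Scaled A doubles across the range while scaled B halves. These opposing trends pull their correlation down, so a real partnership could vanish. Unlike the ear, each gene has its own error.

Remember that many genes are not proportional to library size, even on one plate with a clean PCA. After scaling, correlate every gene with log library size. Without dependence, about 95% of Spearman coefficients should fall within ±0.18 here. For trends like these, correct gene-wise, using RUV-III or regression on log library size. Check that tumour subtypes survive, then recalculate the pair's correlation.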